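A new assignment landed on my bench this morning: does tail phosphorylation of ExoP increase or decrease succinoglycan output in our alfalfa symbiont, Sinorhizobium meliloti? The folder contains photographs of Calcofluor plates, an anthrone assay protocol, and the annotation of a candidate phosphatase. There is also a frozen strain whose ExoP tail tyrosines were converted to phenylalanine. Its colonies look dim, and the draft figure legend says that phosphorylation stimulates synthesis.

The legend may be right, but this strain can't establish it. An unmodified tyrosine can anchor the tail to the next subunit through its hydroxyl. Phenylalanine loses that anchor, as phosphotyrosine can, so dim colonies fit either direction.

I need three strains with native tails. I'll align ExoP to locate its Walker A lysine and substitute alanine, keeping the protein available for export. Separately I'll delete the phosphatase, and then I'll combine the changes.

Plates can conceal overproduction, so I'll run anthrone assays on isolated polymer alongside the parent. The legend stands if inactive ExoP makes less and the deletion makes more. It flips if I see the reverse. If both drop, I must exclude protein loss and defective nucleotide binding before claiming cycling.

Blots should cover ExoP abundance and phosphotyrosine. If I have the right phosphatase, the deletion's signal should vanish in the double mutant, whose output should match inactive ExoP. Even then, I'll write "kinase activity" in the legend, since other substrates remain possible.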